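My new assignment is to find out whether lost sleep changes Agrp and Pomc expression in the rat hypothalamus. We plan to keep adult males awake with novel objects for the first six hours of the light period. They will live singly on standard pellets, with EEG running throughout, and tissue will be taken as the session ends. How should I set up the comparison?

Most people would ask whether the rats will sneak naps, but the EEG will show me that.

The harder matter is that I'm changing a behaviour that affects both fuel use and the chance to eat, then sampling a tissue that monitors fuel. Offering everyone the same food doesn't keep their energy budgets equal. If my wakeful rats spend more without eating more, Agrp could rise from hunger, and I'd credit it to sleep loss.

For rats this is only a suspicion. Mice on this schedule can drop about 5% of their weight despite free chow, though labs disagree, and intake may stay flat or more than double.

So I'll pilot it, measuring intake net of spillage and weighing each rat at collection hour on two baseline days and after treatment. Each gets compared with its own baseline mean.

If weight falls, pair-feeding won't be enough, since equal meals can leave unequal deficits. I'll run undisturbed fed, deprived fed and undisturbed fasted groups, adjusting the fast to match the loss and confirming that those rats sleep. All will be collected at the same hour without refeeding. This control still needs validation, but changes that separate deprived rats from both others would be my best candidates.

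If intake rises, I'll match it or remove food from both groups, and keep weighing, because a rat can eat extra and still run short.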